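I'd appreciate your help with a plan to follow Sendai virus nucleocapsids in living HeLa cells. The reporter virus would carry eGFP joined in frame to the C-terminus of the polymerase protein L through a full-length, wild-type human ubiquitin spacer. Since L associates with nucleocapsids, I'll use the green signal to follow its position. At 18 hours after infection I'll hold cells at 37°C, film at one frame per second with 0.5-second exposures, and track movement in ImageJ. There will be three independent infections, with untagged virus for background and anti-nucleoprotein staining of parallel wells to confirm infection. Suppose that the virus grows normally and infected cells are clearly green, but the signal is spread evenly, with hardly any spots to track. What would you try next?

Let's follow one fusion molecule as it leaves the ribosome. L emerges, then ubiquitin, then eGFP. The ubiquitin folds and presents its C-terminal Gly-Gly joined to another protein. To the cell, that looks just like its own ubiquitin precursors, which deubiquitinating enzymes cut after glycine 76, during translation or within minutes of it.

Would enough be cut to matter? A little free tag would only add haze, but wild-type ubiquitin in this position is an excellent substrate, so we expect nearly complete cleavage. By 18 hours we have L carrying ubiquitin, going about its work on nucleocapsids, and a separate pool of stable eGFP diffusing through the cell. That fits both the normal growth and the even green signal. Our untagged virus and nucleoprotein staining would not reveal the separation, since they only establish background and infection.

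Could we instead be blurring real spots? A particle moving at roughly a micrometre per second smears by half a micrometre during our exposure, and L is not abundant, so spots could be dim. But we would still expect paused particles and larger accumulations to show. Blur is a poor explanation for clearly green, uniform cells, and changing the camera settings cannot reconnect the tag.

So we first run an anti-GFP western blot on infected cells, expecting mostly free eGFP near 27 kDa and little fusion at roughly 290 kDa. Green signal in the nucleus would support this too. Then we replace the ubiquitin with a short, flexible glycine-serine linker. Because L will now really carry the tag, we recheck growth, confirm the full-length fusion, and check that green spots coincide with nucleoprotein staining in the same cells before we resume tracking.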